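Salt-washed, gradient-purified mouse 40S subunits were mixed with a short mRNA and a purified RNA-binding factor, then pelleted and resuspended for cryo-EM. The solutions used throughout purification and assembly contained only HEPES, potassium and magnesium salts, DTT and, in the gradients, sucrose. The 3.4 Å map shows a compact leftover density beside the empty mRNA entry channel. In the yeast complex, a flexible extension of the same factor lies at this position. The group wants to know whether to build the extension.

A map averages whatever occupies a site across many particles, so the candidates are the macromolecules present and the small molecules that they encountered. After pelleting, a fraction f of the final volume is old assembly liquid. Mass balance gives C = (1 − f) × C_buffer + f × C_assembly, or approximately C_buffer + f × C_assembly when f is small.

It follows that a nucleotide supplied near 1 mM can remain at tens of micromolar with a few percent carryover, despite a nominal 500-fold dilution. It might then occupy an empty RNA channel. Evidence for such retention is limited, but in those preparations the nucleotide should be fitted first and checked by omission.

Here, no solution contained free nucleotide. Both concentration terms are zero, whatever f may be, so there is no added nucleotide to retain. The ordinary approach, guided by the homolog, is appropriate.

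1. Superpose the yeast complex using the surrounding ribosomal core, and see whether its extension falls in the density.

2. Align the mouse and yeast factors across the extension itself, because flexible regions can diverge while cores stay similar.

3. Measure the density to estimate how many residues it could hold. A whole 70-residue domain is about 8 kDa and should show secondary structure, whereas a smaller feature can account for only a short segment.

4. Lower the contour and look for a path to the factor. Confirm that any missing linker could span the gap, and that the density does not instead continue from the mRNA or a ribosomal chain.

5. Build only the supported residues, refine against one half-map and validate against the other. Make the routine check that a buffer molecule or ion does not fit better.

6. Compare a factor-free map at matched resolution, if one is available. The feature should be absent there.

If conservation, connectivity and fit agree, assign the density to the extension. Leave any uncertain portion unmodeled.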